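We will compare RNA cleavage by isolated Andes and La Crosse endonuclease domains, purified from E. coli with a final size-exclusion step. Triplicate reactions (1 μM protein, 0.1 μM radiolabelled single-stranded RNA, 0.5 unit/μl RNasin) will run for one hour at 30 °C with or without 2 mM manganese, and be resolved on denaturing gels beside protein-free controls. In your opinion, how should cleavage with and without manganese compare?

Both of your proteins are cap-snatching endonucleases of the histidine-containing PD-(D/E)xK type, which use divalent metal ions to hydrolyse RNA and work well as isolated domains. Manganese is their preferred cofactor in vitro, and 2 mM should be ample. With a tenfold excess of enzyme over RNA and an hour to react, even slow catalysis will consume much of the substrate. Little usable metal should remain after size exclusion in metal-free buffer.

The alternative worth considering is carried-over E. coli ribonuclease, since RNasin inhibits the RNase A family and offers little protection against bacterial enzymes. To mislead you, though, a contaminant would have to survive purification, co-elute with these small domains and rival micromolar active enzyme in a manganese-dependent way. RNase I needs no metal, so it would reveal itself in your manganese-free lanes. Metal-dependent contaminants are not excluded by that comparison, but are unlikely to dominate clean preparations. An identically purified active-site mutant would settle the attribution formally. Manganese itself should cause little hydrolysis at 30 °C near neutral pH, and a protein-free lane containing it covers that.

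I would expect clear manganese-dependent cleavage by both domains, with substantial or nearly complete loss of full-length RNA and the appearance of shorter products. Without manganese, the RNA should stay largely intact and resemble the protein-free controls. If both reactions reach completion, you would need earlier time points to rank the enzymes, but the one-hour comparison with and without metal is sound as planned.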